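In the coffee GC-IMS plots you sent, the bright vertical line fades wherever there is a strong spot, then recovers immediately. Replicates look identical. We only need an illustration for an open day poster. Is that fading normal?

Yes, that fading is normal, and the plots are fine for your poster. The bright vertical line is the reactant ion peak, which comes from the supply of charged water clusters that the instrument makes continuously. When an aroma compound leaves the column, it takes charge from those ions, so the line dims as the spot appears. Once the compound has passed, the line returns. Prompt recovery and matching replicates are just what you want to see.

Where the line almost disappears, the response is near its limit. That would matter for measuring concentrations, but there is no need to rerun anything for an illustration.

To get it ready for visitors, I would do the following.

1. Choose one clear plot and crop it to the area with the most spots, keeping the bright line in view. Export it at 300 dpi at the final print size.

2. Give the axes everyday labels, such as "Time to travel through the column" on the vertical axis and "Time to drift to the detector" on the horizontal one.

3. Label the line "The instrument's supply of charge", since people will ask about it first. Name a few spots only if you are confident of their identities.

4. If you show two coffees side by side, use the same colour scale so that the comparison is fair.

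Avoid saying that each spot is a different compound, because one compound can give two spots. The brightest ones are not necessarily the strongest smells, either.

For a caption, you could use: "This is the aroma fingerprint of coffee. The spots come from molecules in the air above the sample. The bright line is the instrument's supply of electrical charge, and it fades wherever passing molecules take some of that charge."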